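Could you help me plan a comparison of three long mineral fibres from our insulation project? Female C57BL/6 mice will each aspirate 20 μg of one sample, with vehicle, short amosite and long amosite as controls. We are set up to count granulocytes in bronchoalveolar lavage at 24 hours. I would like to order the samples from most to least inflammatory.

Add mice to every group for histology at the same dose and time, and leave their lungs unlavaged. Long fibres can inflame tissue badly yet yield modest counts, possibly because congested regions release few cells, so lavage alone could reverse your order.

Score coded sections of every lobe for infiltrates, early granulomas and interstitial thickening. Rank where scores and counts agree. Report severe lesions with modest counts as unresolved, and call a sample weak only if both are low. Evidence for this bias is limited, so check whether long amosite registers on both readouts.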